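Can pushing harder give you less? Inject barium chloride into mouse muscle to activate its stem cells, and you also kill some. Inject more, and fewer remain, dividing later. You would underestimate how readily they respond.

Or drive a silencing toxin strongly in a fly's smell neurons. Their axons deteriorate, and you may decide that nerves need activity to keep their shape. Each intervention has damaged the thing being watched.

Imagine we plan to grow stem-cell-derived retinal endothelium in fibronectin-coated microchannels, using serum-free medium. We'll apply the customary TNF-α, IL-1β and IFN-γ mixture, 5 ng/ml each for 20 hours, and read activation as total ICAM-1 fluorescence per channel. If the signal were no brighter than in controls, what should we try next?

Our signal depends on cells outlasting a sustained challenge, and when responders disappear, a strong response can look feeble. The cytokines could be our barium, and the endothelium our depleted stem cells. We might call the cultures unresponsive and raise the dose.

I'd go down. Related brain endothelium, EECM-BMEC-like cells on serum-free chips, activates overnight at 10 pg/ml each, usually loses its barrier at 25, and loses cells at 50 to 100. The cause is unknown, so for retinal cells this is only a suspicion. Test it with 0, 1, 10, 25, 50 and 100 pg/ml beside the original dose. Inspect live coverage and count nuclei first, then compare ICAM-1 among the intact layers.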